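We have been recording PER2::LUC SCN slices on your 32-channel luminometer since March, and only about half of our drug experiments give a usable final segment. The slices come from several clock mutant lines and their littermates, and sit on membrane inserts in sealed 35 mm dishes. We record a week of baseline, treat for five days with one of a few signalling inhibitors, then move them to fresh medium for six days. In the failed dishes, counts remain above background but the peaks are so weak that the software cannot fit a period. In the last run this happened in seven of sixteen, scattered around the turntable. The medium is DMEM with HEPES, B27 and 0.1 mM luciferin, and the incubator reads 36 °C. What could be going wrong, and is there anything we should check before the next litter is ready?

My best bet is that the weaker mutant networks fail to restart after inhibition, perhaps helped by drug carried over in the insert. Sort all dishes since March by genotype, drug and the stage at which they faded.

- If mostly treated mutants fail, improve the washout. Rinse inserts three times for 10 minutes in warm medium, and try the lowest effective dose. Bmal1 knockouts given H-89 or MDL-12,330A often stay flat until a second washout, even when wild types recover at once. Move them to fresh medium again after your six days and record another week, giving controls the same changes. Whether other mutants need this is unknown.
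- If vehicle-treated mutants also fail, suspect the medium change, which removes secreted coupling factors. Save each slice's baseline medium, sterile at 4 °C, and return it mixed 1:1 with fresh medium and luciferin.
- If one inhibitor fails across genotypes, suspect toxicity or persistent binding, and reduce the dose or exposure.
- If failures ignore both genotype and drug, check for drying or flooded slices. Regrease seals and use 1.0 to 1.2 mL beneath the insert.

Scattered failures make the instrument unlikely, and your medium and temperature are standard. Before the litter arrives, rewash any surviving failed slices and watch for a week in fresh medium, then try 10 µM forskolin for 30 to 60 minutes. Cycling restored by forskolin shows that the tissue can still oscillate, though it does not demonstrate spontaneous recovery.

Keep the flat traces in your analysis and report amplitude, since failure to recover may be a phenotype.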